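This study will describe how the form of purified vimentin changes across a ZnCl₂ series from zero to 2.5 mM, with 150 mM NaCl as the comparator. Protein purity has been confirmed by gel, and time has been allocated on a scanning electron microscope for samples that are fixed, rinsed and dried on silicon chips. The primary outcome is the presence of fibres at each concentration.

Zinc outcomes will be scored from undisturbed wet mounts. Equal 5 µL volumes of 10 µM vimentin and double-strength ZnCl₂ will be combined on slides, covered for 15 minutes, and imaged without washing by differential interference contrast, with fluorescent vimentin confirming fibre identity. Zinc bundles can be plain by light microscopy yet nearly absent from fixed negative-stain grids. Rinsed chips may miss them too, which we will check against the slides, so a bare chip will not count as a negative. NaCl filaments will be scored by transmission electron microscopy.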